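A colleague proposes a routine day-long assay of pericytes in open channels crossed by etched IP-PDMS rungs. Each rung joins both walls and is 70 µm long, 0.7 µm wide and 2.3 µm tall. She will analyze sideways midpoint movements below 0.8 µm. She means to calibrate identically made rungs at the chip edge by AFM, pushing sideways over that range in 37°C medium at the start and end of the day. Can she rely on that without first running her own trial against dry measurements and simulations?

Yes, she can. Her calibration measures the very quantity she needs, which is the response of matching rungs in the medium, direction and deflection range of the assay. Although they sit in a channel, the rungs are still slender, etched IP-PDMS beams clamped at both ends, and calibration in liquid works for these.

No outcome of the extra trial would change which number she uses. Such beams measure about six times stiffer in air, while models come out some three to eight times too soft, and she would keep the wet value however the three compared. Incubator temperature and a day of soaking have little effect after immersion, so her morning and evening readings should be close.

She should use a calibrated tipless cantilever with k_c of roughly 0.005 N/m and take slow curves on rigid substrate and at a rung's center. With S as the first slope over the second and θ as the cantilever tilt, k = k_c/[(S − 1)cos²θ]. She can then go ahead and report each pericyte's force as k times the midpoint movement.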